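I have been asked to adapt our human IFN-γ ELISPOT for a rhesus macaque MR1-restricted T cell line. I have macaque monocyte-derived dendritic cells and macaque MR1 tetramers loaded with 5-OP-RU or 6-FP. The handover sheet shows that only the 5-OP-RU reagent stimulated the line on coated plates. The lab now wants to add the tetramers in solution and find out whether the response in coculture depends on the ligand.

I should run a complete 6-FP dilution series with the dendritic cells present before calling it a negative control. I am tempted to trust the handover sheet, but coated plates only test direct recognition. Dendritic cells take up the reagent, and in human cocultures a 6-FP tetramer that is inert on plastic can stimulate at the highest concentrations.

Will macaque cells do that? I cannot assume either answer, since the observation rests on a single clone and has no established cause.

My layout therefore needs both tetramers at identical doses, starting well under 0.1 pM and ending at the most we would ever use. Wells with both cell types and no tetramer will define background. I will graph 6-FP separately, because simply subtracting it would bury any late rise.

If it does climb, I will note where, then follow up with coated tetramer, wells without dendritic cells, and anti-MR1 versus isotype across doses. For routine use, I want a concentration that gives a clear, submaximal 5-OP-RU signal while 6-FP adds nothing.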